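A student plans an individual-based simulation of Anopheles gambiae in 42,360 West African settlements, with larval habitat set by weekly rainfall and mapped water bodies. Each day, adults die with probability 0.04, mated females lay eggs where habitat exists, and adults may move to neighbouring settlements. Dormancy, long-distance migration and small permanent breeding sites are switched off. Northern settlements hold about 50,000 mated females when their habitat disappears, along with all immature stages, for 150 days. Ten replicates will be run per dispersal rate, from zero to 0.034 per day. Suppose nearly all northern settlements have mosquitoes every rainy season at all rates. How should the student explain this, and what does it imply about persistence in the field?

The student should attribute the persistence to the constant-mortality assumption, which lets a few adults outlive the dry season. It does not show that real populations can persist without dormancy, migration or permanent breeding sites.

A long-lived tail would be harmless if it amounted to far less than one female per settlement. Here, survival over 150 days is 0.96^150, or about 0.0022, so 50,000 mated females leave roughly 110 to lay eggs when the rains return. The chance that none survives in an isolated settlement is negligible. This explains why occupancy is high even at zero dispersal, where recolonisation is impossible.

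Real mosquitoes senesce, and active, non-dormant females generally live a few weeks at most. Surviving five months would effectively be aestivation, which the model was meant to exclude.

The student should check the ages of females present at the first rains, then rerun with age-dependent mortality or a realistic lifespan cap. Isolated northern populations should then die out, allowing a meaningful test of whether local dispersal can refill them.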